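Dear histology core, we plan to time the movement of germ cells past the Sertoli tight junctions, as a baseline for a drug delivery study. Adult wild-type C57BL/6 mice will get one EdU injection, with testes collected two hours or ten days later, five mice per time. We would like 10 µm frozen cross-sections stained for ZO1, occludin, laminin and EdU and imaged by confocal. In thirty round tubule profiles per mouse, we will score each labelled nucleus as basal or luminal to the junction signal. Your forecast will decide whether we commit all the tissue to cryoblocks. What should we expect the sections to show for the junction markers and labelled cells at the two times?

An EdU injection is available for only an hour or so, and marks cells then in S phase. In the tubules, those are spermatogonia and preleptotene spermatocytes, both on the basal side of the junctions. Two hours is far too short for crossing, so the early labelled nuclei should lie near the laminin, in only a subset of profiles.

The mouse epithelial cycle takes about 8.6 days. Preleptotene cells replicate their DNA around stages VII to VIII and pass the barrier over roughly the next one to two days. Ten days takes them through a full cycle and a little more, making them pachytene spermatocytes around stages IX to X, clearly luminal. They will not yet have divided, so their label should be strong, and labelled spermatids are not expected.

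Labelled spermatogonia follow behind. Type B and intermediate cells, and some later type A cells, should also have produced luminal spermatocytes by then, dimmed by division. Earlier ones will have descendants that are still basal or just crossing, so some basal label at ten days is normal.

ZO1 and occludin should form arcs above the basal germ cells, looking alike at both times. Occludin varies with stage, and junctions can lie on both sides of cells in transit, but that should leave only a minority of nuclei ambiguous. Confocal slices of about a micron are much thinner than a nucleus, so the 10 µm thickness is no obstacle. Frozen sections generally suit both antibodies, and the click reaction is compatible with ordinary dye-labelled secondaries. Thirty profiles should include several informative tubules per mouse.

I would commit the tissue to cryoblocks, keeping fixation light because heavy cross-linking can mask occludin. Expect essentially all labelled germ cells to be basal at two hours, and a large luminal population, probably the majority, at ten days, with unchanged junction staining. I am confident of that shift and less sure of the proportions. These two times will show that crossing happened within ten days, but will not tell you on which day it occurred.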